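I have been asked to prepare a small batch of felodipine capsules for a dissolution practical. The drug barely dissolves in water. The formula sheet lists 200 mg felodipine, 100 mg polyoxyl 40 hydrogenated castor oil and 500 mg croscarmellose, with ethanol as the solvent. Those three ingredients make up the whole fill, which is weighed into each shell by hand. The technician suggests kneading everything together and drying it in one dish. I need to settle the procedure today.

Is there anything here that I should hold back until after drying? That question matters when a formula includes microcrystalline cellulose (MCC) for flow. Drying a drug solution with MCC can slow or speed release relative to a dry blend, and good solubility and low crystallinity would not tell me which. Labs get mixed results, so with such a formula I would start by adding MCC last, then check that batch against a dry blend and one dried with the MCC.

This sheet has no MCC, though. Croscarmellose is made from cellulose, but it is the swelling carrier that I want the drug deposited on. There is no filler to hold back and no order of addition to compare. The technician's procedure is right.

I will dissolve the felodipine and surfactant in minimal ethanol, knead in all the croscarmellose and dry the mass at 40 °C for a day, away from light. Then I will sieve it to roughly 0.3–0.85 mm, check drug content, fill the shells and run the usual dissolution test.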